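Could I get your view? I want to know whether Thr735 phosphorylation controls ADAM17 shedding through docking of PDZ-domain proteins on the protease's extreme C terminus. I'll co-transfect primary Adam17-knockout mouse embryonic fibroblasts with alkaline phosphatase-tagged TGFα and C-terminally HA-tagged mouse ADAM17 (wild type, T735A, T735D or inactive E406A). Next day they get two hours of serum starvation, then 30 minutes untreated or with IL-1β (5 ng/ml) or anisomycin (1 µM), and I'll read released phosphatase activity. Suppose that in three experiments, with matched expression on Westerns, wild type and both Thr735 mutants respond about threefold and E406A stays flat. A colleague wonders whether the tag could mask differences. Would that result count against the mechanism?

The proposed mechanism has two parts: phosphorylation of Thr735, and docking of a PDZ protein roughly ninety residues away at the end of the tail. The comparison tests their connection only if the wild-type construct can support both.

A short HA tag at that distance is unlikely to stop a kinase reaching Thr735, and the threefold response, absent with E406A, shows that the tagged protease is active and responsive. Docking is another matter. PDZ domains typically bind the last few residues of a protein, burying the terminal side chain and gripping the free carboxylate. Fusing HA to the native Glu-Thr-Glu-Cys ending turns that carboxylate into a peptide bond and makes the motif internal. Some PDZ domains accept internal motifs, but there is no reason to count on that here. The likely effect is loss of most or all docking in all four constructs, with no endogenous ADAM17 to supply an intact tail. Wild type, T735A and T735D would then behave alike whether or not the mechanism normally operates, and matched Westerns would not reveal the problem.

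The remaining response does carry some information. It shows that overexpressed ADAM17 can be stimulated without Thr735 phosphorylation, and probably without terminal docking, so neither is likely to be indispensable. However, docking could normally restrain or amplify shedding, and that control would be missing from every construct.

The result would therefore not count against PDZ-mediated control, beyond arguing against an absolute requirement, and the colleague is right. The comparison should be repeated with untagged ADAM17, detected with an anti-ADAM17 antibody and expressed near endogenous levels, adding a variant lacking the last few residues. If basal and stimulated shedding still match across the active constructs, that would count against the mechanism for these cells and stimuli.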